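Can treating everything alike decide the winner? In my reading on grid cells, the brain's position trackers, it can. Their joint activity traces a torus, or ring-shaped surface. Sampling highly active moments makes this clearer in recordings than in non-oscillating simulations, probably by catching rhythmic peaks. Sampling at random reverses the order.

Soil bacteria ranked for iron-scavenging molecules also change places. Strains differ in their best carbon source, so one that is prolific on glucose can seem inert on succinate. I see no common mechanism, but both rankings depend on a choice that looked neutral.

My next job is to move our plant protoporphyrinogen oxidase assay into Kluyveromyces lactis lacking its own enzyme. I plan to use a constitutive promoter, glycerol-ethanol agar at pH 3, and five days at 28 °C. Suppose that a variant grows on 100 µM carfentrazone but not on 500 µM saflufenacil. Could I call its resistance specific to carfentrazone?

I would again be reading a contrast between unlike things from a single environment, where the worse-suited one comes out too weak. The herbicides correspond to the datasets or bacteria, and pH to the sampling rule or food.

In baker's yeast, pH 3 helps saflufenacil, probably by keeping it uncharged for uptake. It weakens carfentrazone, which that explanation doesn't cover. I can only suspect the same in K. lactis, but it would give me exactly this "specific resistance" with an ordinary, sensitive enzyme.

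So I must find each herbicide's pH in the new host. I'll plate the wild-type construct at pH 3 and 6, with twofold steps around both doses and solvent controls at each pH. I won't balk at hundreds of times the enzyme IC50. If the pattern carries over, carfentrazone should inhibit better at pH 6. I'll claim resistance only if the variant grows where wild type nearly stops. If nothing stops wild type, I'll take that compound to a purified-enzyme assay.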